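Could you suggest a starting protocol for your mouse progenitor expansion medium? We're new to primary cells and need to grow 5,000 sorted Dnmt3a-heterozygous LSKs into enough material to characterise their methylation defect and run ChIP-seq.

I'd use Ham's F-12 with 0.1% PVA, 1% ITS-X, 10 mM HEPES, penicillin/streptomycin/glutamine, 10 ng/mL SCF and 100 ng/mL TPO. Use fibronectin-coated wells, change medium gently every two to three days from about day five, and allow two to four weeks.

However, measure methylation on fresh cells, because culture can shift or mask the subtle heterozygous defect. Progenitors with some functional DNMT3A can partly remethylate within two weeks in cytokines, probably because its expression stays high. How much yours would in this medium is uncertain.

- Freeze 1,000 to 2,000 cells at the sort for low-input EM-seq, with matched wild types.
- Consider CUT&Tag on fresh cells for histone marks, since conventional ChIP usually needs 100,000 to millions.
- If you expand, grow wild type alongside, re-sort, and compare methylation with day 0 to check that the defect remains before running ChIP.

StemSpan SFEM with SCF, TPO and FLT3L (50 ng/mL each) plus IL-3 (10 ng/mL) gives numbers faster, but with more differentiation.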